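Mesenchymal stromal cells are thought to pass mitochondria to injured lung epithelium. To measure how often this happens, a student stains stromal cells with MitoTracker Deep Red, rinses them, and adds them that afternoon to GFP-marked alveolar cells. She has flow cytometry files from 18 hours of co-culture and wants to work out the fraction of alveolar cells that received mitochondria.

Start with what makes a recipient fluoresce:

Signal = autofluorescence + transferred mitochondria + dye absorbed by its own mitochondria.

Unstained donors account for the first term. The third grows with the dye that donors release during co-culture. Rinsing does little to stop this, because the source is inside the cells. Since released dye reaches every recipient, it can overwhelm rare transfer.

Release declines with time, so let it happen in medium you will discard. Stain the day before, rinse with PBS, and wash five times with medium. **Rest the attached donors in dye-free medium at least overnight, preferably for 24 hours.** Then rinse, harvest, wash the pellet twice, and mix.

To estimate what remains, remove the contact by holding donors above recipients in a 0.4 µm insert for 18 hours:

Background = % positive under stained donors − % positive with unstained donors.

This should approach zero, with no median shift. The 24-hour figure rests on limited microscopy evidence, so check it on the cytometer. Inserts miss dye crossing cell contacts, so confirm transfer with a mitochondrially targeted fluorescent protein.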